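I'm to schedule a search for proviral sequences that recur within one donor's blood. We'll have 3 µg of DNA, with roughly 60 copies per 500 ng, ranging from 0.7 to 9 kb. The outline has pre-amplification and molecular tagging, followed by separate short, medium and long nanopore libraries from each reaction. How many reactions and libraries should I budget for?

The count triples because of a precaution against one size outgrowing another. Fears of that sort usually rest on a guessed rate multiplied through dozens of steps, with no allowance for resetting the conditions. If I accept this one, I'll make eighteen libraries, and fractionation losses will hide some of the recurrences I'm seeking.

Long products survive alongside short ones, with enough DNA for ligation, when the PCR is run as four rounds of ten cycles. That's probably down to fresh reagents and fewer primer artifacts. I'll budget for six independent 500 ng reactions, each giving one unfractionated library. Every round gets ten-minute extensions at 65°C and a 1.0× bead cleanup, with 10 µl of the 30 µl eluate starting the next. I'll allow two days for this, and add fractions only if long bands are absent.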